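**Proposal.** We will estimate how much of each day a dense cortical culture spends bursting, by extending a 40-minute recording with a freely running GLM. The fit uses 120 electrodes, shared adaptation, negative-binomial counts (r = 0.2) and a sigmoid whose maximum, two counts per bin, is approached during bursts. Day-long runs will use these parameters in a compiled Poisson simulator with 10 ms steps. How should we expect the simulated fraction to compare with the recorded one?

**Review.** The quantity you want is the time spent in a self-maintaining state, and the simulation alters the fluctuations acting on that state. Such a fraction depends on exits as much as on entries. Near a response limit, extra input is largely ignored while a temporary shortfall can force an exit, so steadier input tends to extend each visit.

In your model, the shortfall would be several bins with few or no spikes. At a mean of two, the fitted distribution gives zero about 62% of the time, whereas Poisson does so about 14% of the time. Between bursts the distributions are much alike. I therefore expect the simulated fraction to be too high, which might wrongly suggest that short recordings underestimate bursting. The evidence is qualitative and narrow, so I can offer no correction factor.

The proposal should recognise that negative-binomial noise probably acts mainly to close bursts, even with adaptation present. Carrying the parameters over to Poisson leaves bursts common and stretches them. They become rare when the model is refitted under Poisson, apparently because the new couplings cannot hold the high state.

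Keep the present fit, and scale each electrode's mean in each bin by an independent Gamma(shape 0.2, scale 5) variate before the Poisson draw. This restores the fitted distribution exactly. Check durations and intervals separately against the recording in 40-minute runs before committing to whole days.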